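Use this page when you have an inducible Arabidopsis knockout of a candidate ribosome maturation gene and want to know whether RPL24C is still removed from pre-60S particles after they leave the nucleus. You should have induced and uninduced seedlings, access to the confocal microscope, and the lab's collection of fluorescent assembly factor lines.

1. Choose YFP-NOG1-1, whose release is thought to follow RPL24C removal. Avoid relying on RPL24C-YFP, because its cytosolic signal starts high and falls during a block.
2. Check that uninduced roots have bright nucleoli and dark cytosol, since a low baseline makes retention visible.
3. Compare background-subtracted cytosolic means around day three, using identical settings. Look for a gain beyond control variation, as evidence is too slight for a fixed cutoff.
4. Confirm RPL24C enrichment in cytosolic 60S fractions by mass spectrometry, because other maturation defects could also shift NOG1-1.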